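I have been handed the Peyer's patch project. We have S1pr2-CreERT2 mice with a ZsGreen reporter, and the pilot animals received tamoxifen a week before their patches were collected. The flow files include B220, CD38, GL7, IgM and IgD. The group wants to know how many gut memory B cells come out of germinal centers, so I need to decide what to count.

I can't just count green memory cells. This driver also marks activated cells that bypass germinal centers, possibly half my count, whenever I give tamoxifen. Requiring switching would lose genuine cells, and antigen bait could favor contaminants.

I need division history, so I'll cross in Vav-tTA and tetO-H2B-mCherry, start six days of doxycycline three days before tamoxifen, and count green CD38⁺ GL7⁻ cells that have diluted mCherry to germinal center levels. Follicular cells will define bright.

Labs report mixed results, and gut proportions may differ, so I'll check that the dim cells carry more somatic mutations.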